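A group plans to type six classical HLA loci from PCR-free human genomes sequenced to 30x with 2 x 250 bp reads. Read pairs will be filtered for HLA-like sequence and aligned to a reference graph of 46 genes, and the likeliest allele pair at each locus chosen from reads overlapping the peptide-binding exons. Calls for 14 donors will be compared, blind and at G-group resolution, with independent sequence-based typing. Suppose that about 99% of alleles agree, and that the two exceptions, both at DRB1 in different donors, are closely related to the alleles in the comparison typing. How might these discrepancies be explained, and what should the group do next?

Fourteen donors at six loci give 168 alleles, so two exceptions mean 166 agree, or 98.8%. Closely related alleles may differ at only one or two bases in the typed exon, which raises the question of whether 30x supplies enough reads. It gives roughly 15 reads per chromosome at each position, so a distinguishing base will very rarely go unsampled, and long paired reads help link neighbouring variants. The other 166 alleles were also called correctly at this depth. A general shortage of coverage is therefore a poor explanation.

The location is more informative. DRB1 is highly polymorphic and has similar relatives, including DRB3, DRB4, DRB5 and pseudogenes, whose presence varies between haplotypes. Reads can be assigned to the wrong gene despite the graph, tipping the choice towards a neighbouring allele. Alternatively, the comparison typing may be wrong, because PCR can amplify alleles unevenly and heterozygous Sanger traces can leave phase ambiguous. A donor could also carry an allele absent from the database, forcing the program to choose its nearest match.

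The group should inspect the reads at the distinguishing positions, confirm that both methods used compatible allele definitions, and retype DRB1 in those two donors by an independent method such as long-read amplicon sequencing. They should report about 99% concordance at 30x, with two near misses that most plausibly reflect DRB read misassignment or errors in the comparison typing.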